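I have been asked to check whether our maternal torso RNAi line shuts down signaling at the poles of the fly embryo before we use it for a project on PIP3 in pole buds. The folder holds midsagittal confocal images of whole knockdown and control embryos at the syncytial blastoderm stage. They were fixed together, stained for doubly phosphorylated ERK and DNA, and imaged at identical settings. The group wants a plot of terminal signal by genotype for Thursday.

I should use the ordinary pole-to-trunk comparison on these images.

I would hesitate if they showed strongly expressed GFP:Grp1[PH]. That PIP3 sensor can stay bright at the poles and even spread when Torso is gone, possibly because it binds other lipids once PIP3 is scarce. A good knockdown could then look like a failure, and I would need membrane-to-cytoplasm ratios from individual buds in movies aligned on cycle 10 metaphase. But these embryos were stained for activated ERK. No lipid sensor contributes to the signal, and terminal ERK activation at this stage depends on Torso, so it should fade if the knockdown works.

My plan is as follows.

1. I will hide the genotype labels, stage the embryos by nuclear density and keep comparable cycles, excluding damaged or saturated specimens.
2. I will draw anterior, posterior and mid-trunk regions at fixed fractions of egg length, using the same cortical depth throughout.
3. I will subtract the background measured outside the embryo from each region's raw mean intensity.
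4. I will divide each pole's value by the trunk value, giving one anterior and one posterior ratio per embryo.
5. I will restore the labels and confirm that the controls have two clear caps, which tells me the staining worked.
6. I will plot every embryo and compare genotypes with a Mann–Whitney test. The posterior ratio will be the primary outcome, since the buds form there.

Ratios falling toward one would indicate a strong knockdown. If the caps persist, I will take that at face value as remaining pathway activity and suggest trying another driver or hairpin. That is all Thursday's plot needs.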